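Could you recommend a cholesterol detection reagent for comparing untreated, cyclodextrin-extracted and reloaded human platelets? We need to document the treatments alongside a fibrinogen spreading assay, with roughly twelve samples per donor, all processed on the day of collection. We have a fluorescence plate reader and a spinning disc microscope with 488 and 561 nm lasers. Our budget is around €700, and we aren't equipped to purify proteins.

I'd buy the Amplex Red Cholesterol Assay Kit from Thermo Fisher. It suits your plate reader, handles twelve samples in triplicate with standards on one plate, and should fit your budget, though check the local price.

Wash the platelets after treatment, with prostaglandin E1 to limit activation, because residual plasma or cholesterol-loaded cyclodextrin will inflate the reading. Split each suspension between spreading and measurement, and lyse the measurement aliquot in the kit's reaction buffer. Start with about one to two million platelets per well, testing a few dilutions with the first donor. Incubate for 30 minutes at 37°C in the dark and read at roughly 550 nm excitation and 590 nm emission.

Leave out the esterase to measure free cholesterol, and include wells without cholesterol oxidase to check background peroxide. Normalise to protein or a platelet count taken after the final wash, since losses can differ between treatments, and report percentages of each donor's untreated value. Lysates can be frozen if collection day gets busy.

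Promega's Cholesterol/Cholesterol Ester-Glo is a good alternative if your reader also measures luminescence. I'd save the microscope for spreading, as filipin needs UV excitation and BODIPY-cholesterol only tracks the added probe.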